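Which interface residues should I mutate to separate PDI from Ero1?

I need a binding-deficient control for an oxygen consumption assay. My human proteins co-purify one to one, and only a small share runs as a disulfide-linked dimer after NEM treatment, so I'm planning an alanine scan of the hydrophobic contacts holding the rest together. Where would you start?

Best answer: Check whether "the rest" is really noncovalent before scanning. PDI's resolving cysteine apparently hides from NEM, however much you add, then breaks the linkage in SDS. Your dimer band is a minimum, and 1:1 recovery hints at far more.

Run a PDI C400A complex beside wild type, comparing 1 − (nonreduced monomer ÷ reduced monomer) at equal loading. A much stronger dimer at the same position suggests bond loss, although the mutation can also stabilize transient links. Then mutate Ero1's suspected linking cysteine. If it stays stable and loses PDI, that's your candidate control.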